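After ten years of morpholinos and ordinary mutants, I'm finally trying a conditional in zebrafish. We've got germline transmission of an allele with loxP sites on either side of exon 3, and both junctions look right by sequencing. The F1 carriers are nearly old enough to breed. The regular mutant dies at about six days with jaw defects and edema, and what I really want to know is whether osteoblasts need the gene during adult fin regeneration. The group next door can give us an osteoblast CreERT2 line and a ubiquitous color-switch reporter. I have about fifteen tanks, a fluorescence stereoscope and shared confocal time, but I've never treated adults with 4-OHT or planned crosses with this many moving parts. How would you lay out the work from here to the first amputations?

Validate the allele first. Cross F1 carriers to null heterozygotes and inject half the clutch with about 25 pg of Cre mRNA. Injected flox/null larvae should reproduce the mutant, while uninjected ones should grow up normally.

Meanwhile, cross flox carriers to the reporter and null carriers to CreERT2, then intercross the double carriers. Only one in sixteen gets everything, so sort larvae by fluorescence before fin clipping. Allow seven to nine months.

Pilot dosing in CreERT2;reporter adults, starting with 2 to 5 µM 4-OHT overnight in darkness for three nights. Check untreated fish for leakiness and confirm adult osteoblasts express the reporter.

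Amputate a week later, including vehicle-treated and 4-OHT-treated Cre-negative siblings. Save the removed fin for deletion PCR, because a color switch doesn't prove your gene recombined.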